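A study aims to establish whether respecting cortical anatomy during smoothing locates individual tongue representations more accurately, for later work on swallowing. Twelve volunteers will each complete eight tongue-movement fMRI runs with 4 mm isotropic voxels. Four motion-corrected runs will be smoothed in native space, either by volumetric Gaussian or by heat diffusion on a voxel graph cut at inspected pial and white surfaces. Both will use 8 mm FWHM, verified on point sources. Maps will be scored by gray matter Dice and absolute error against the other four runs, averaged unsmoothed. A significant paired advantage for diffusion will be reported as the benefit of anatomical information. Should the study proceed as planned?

Cutting the graph stops signal from crossing a sulcus, but it also reduces the number of neighbours with which each voxel is averaged. With 4 mm voxels, the cortical ribbon is about one voxel thick, so the reduction can be large. An 8 mm spread along a sheet pools far less tissue than an 8 mm spread through a volume. The point sources verify width, but they do not establish equal averaging or equal preservation of peak amplitude.

Now consider what the reference rewards. Holding out four runs prevents shared thermal noise from flattering either method, which is sound. Leaving them unsmoothed, however, retains every reproducible sharp feature, including cortical peaks, veins and artefacts locked to tongue movement. Motion correction will not remove the field changes caused by the moving tongue. If activation is strong, as it often is for this task, the method that alters the map least may score best. Absolute error penalises flattened peaks, and Dice penalises expanded borders.

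Diffusion could therefore win simply by smoothing less, even if its cuts were in the wrong places. That is a risk rather than a certainty, since noisy maps might benefit from heavier averaging, but a paired test cannot distinguish the explanations. Consistency across twelve volunteers would be expected under either.

Other steps worry me less. Working in native space avoids template blurring, and inspecting the surfaces guards against gross segmentation errors. Coarse voxels will sometimes straddle both banks of the central sulcus, which limits the attainable benefit without invalidating the comparison. Scoring only gray matter sensibly excludes irrelevant tissue, though it does nothing to equalise the smoothing.

I would keep the acquisition but change the analysis before proceeding. Add Gaussian smoothing across a range of widths down to none, and add diffusion on graphs with displaced boundaries, tuned to give the same noise reduction as the true graph. If the true anatomy beats both the best Gaussian and the displaced graphs, report an anatomical benefit in predicting held-out maps. Otherwise, report that the advantage cannot be separated from reduced smoothing.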